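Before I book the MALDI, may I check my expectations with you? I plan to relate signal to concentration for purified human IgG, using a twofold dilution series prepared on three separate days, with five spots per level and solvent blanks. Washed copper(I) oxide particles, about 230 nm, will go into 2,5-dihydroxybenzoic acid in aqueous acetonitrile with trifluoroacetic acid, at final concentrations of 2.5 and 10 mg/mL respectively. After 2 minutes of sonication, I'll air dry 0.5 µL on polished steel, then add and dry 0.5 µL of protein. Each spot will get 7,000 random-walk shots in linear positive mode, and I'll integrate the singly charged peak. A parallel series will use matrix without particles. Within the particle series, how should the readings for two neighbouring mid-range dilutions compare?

In MALDI, protein is taken up into matrix crystals, and the laser lifts and ionises a small fraction of it. With the matrix, deposited volume and laser energy held constant, more protein gives more ions, until the available charge or the detector becomes limiting. Your protein droplet will partly redissolve the dried DHB and recrystallise with it, with the same particle loading at every level. Since the IgG is purified, there is little else competing for charge.

What gives me pause is that DHB tends to dry as needles around the rim, so some positions yield far more signal than others. Could that scramble neighbouring dilutions? It would have to make the averages for whole spots uncertain by something approaching twofold. That can happen if you pick a few bright crystals by hand, but 7,000 random-walk shots will sample rich and poor patches alike, and you have five spots on each of three days. If the remaining scatter between spots were, as a rough guess, 20 to 30%, a five-spot mean would have a standard error of about 9 to 13%. That is small beside a doubling, so uneven drying should add to your error bars without changing the order.

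I would therefore expect the more concentrated of two mid-range neighbours to give a clearly larger integrated peak near m/z 150,000, approaching twice the baseline-subtracted area where the response is linear. MALDI response is often a little less than proportional, so a ratio somewhat below two would be unsurprising. The steps will flatten towards saturation at the top of the series and merge with the blanks at the bottom. Absolute areas may shift from day to day, but the mid-range ordering should hold within each day. Go ahead and book the instrument.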